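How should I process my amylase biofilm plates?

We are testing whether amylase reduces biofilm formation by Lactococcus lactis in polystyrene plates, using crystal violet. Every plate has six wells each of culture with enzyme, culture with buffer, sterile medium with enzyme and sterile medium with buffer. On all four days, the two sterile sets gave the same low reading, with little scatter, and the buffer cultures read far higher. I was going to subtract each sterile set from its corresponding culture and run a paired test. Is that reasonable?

Readings like yours arise because crystal violet sticks to cells, matrix and anything else in the well that holds dye through the washes. The absorbance therefore combines biofilm with some background, which the sterile wells are meant to estimate.

That estimate can fail when an added protein itself causes staining. Sterile protein wells may then hold more dye than the protein contributes in a culture, and subtracting them produces false inhibition. In that case you would use sterile buffer wells as the blank for both cultures and report the protein staining separately.

However, your sterile wells read the same with and without amylase on every day. The enzyme adds no measurable background, so there is no excess to subtract and either choice of blank gives practically the same answer. Go ahead with your plan.

1. Plot the raw readings by group and day, looking for contamination or washing accidents.
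2. Average the six wells in each group on each plate.
3. Subtract the sterile enzyme mean from the enzyme culture mean, and the sterile buffer mean from the buffer culture mean.
4. For each day, subtract the corrected buffer value from the corrected enzyme value.
5. Run your paired t test on the four daily pairs, and report the mean difference with its 95% confidence interval. Your sample size is four, because wells on one plate are technical replicates.
6. State in the methods that amylase did not increase staining in sterile medium.

Your buffer cultures stand well above background, so you have enough biofilm to see a reduction. An interval wholly below zero supports less stained biomass with amylase, while one spanning zero means that you have not detected a change. Keep both sterile sets on future plates, especially if you change the protein, dose or plastic.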